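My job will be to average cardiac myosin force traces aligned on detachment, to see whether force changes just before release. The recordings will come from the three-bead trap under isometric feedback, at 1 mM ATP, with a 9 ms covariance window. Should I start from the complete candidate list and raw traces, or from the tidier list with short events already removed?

I'll be aligning on a transition that I only infer. If something else can trip the same marker, my average will blend two different processes and present them as one.

Covariance can leap up briefly under feedback with myosin still bound, possibly during a conformational change. Some of my "releases" would then be mid-attachment moments, and I might assign their force pattern to detachment. Demanding a complete return to unbound covariance won't exclude them. The tidy list may even have lost the short last fragment containing the true release.

I'll take the complete list, then. First I'll fuse neighbours whose gap is under 18 ms, twice the window, provided that motor-bead force also doesn't return to baseline. Events near zero force will need inspection, because that test is uninformative there. After that I'll remove events under 18 ms and align each survivor on its final detachment.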